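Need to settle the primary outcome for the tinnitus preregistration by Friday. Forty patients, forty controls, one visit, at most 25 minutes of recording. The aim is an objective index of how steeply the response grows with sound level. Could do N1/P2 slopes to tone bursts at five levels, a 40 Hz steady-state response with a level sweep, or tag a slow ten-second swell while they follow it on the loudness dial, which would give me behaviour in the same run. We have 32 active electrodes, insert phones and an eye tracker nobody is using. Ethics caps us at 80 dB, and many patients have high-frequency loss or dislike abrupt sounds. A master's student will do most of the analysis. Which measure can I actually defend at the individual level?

I'd preregister the N1/P2 slope. It has the best established test-retest reliability of the three, often around 0.7 to 0.8 at Cz, and a student can analyse it with fixed rules. You can defend it as an individual measure of response growth, though not as a tinnitus diagnostic or a direct measure of loudness.

Use 1 kHz tones, below most patients' hearing loss, at 40, 50, 60, 70 and 80 dB SPL, assuming your cap is in SPL. Make them 100 ms long with 20 ms ramps to soften the onset. Present 120 per level in pseudorandom order, 1.6 to 2 seconds apart, which takes 18 minutes over three blocks. Measure audiograms and discomfort levels first, match groups for age and hearing, and include the 1 kHz threshold as a covariate, since recruitment can steepen growth.

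Define the outcome as the linear slope of N1 to P2 amplitude at Cz against averaged mastoids, in microvolts per 10 dB. Specify a 0.5 to 30 Hz filter, windows of 70 to 150 ms and 150 to 260 ms, and at least 80 clean trials per level. Decide now how to handle people who cannot tolerate 80 dB, since excluding them may remove the steepest responders. I'd add a sensitivity analysis using everyone's lowest four levels.

Published reliability mostly comes from louder tones, so report your own split-half reliability and a bootstrap interval for each slope. Make individual claims conditional on corrected reliability reaching 0.8, remembering that one visit cannot show stability across days. Try two or three colleagues before Friday to check that 40 dB gives measurable peaks, and use 50 to 80 if it doesn't.

The 40 Hz sweep is the fallback if patients cannot tolerate bursts, although it is weak at low levels. The swell is least validated. Sound that slow may give no reliable response at 0.1 Hz, while using the dial can add peaks at 0.2 and 0.3 Hz that you couldn't attribute to hearing without a no-rating run. Give it five exploratory minutes at the end for the loudness ratings. I'd skip the eye tracker.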